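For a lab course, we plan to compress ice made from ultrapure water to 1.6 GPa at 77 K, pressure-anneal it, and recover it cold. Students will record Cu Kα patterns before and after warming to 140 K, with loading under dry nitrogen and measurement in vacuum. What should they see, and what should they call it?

Best answer: Frost is the common nuisance, but dry loading and vacuum deal with it. Naming a transition from two snapshots can be risky, because salty glasses may produce much the same shift by relaxation. That mimicry requires a solute-dominated glass, which probably turns mobile just where water transforms. Labs disagree about its range, so with solutions you should check for two distinct glass transitions and follow the pathway by diffraction.

Your sample contains no solute, and pure water's transition is well established. Expect the broad halo to move from roughly 30° to roughly 24°, with the sample swelling. Take the two patterns as planned, and have the students call it the polyamorphic transition from high- to low-density amorphous ice.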